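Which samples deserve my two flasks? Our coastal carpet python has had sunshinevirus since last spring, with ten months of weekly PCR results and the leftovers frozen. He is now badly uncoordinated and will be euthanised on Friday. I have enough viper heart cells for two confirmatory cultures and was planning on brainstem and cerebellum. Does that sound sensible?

Signs like his arise from brain injury, which may be partly immune-mediated and need not mean that culturable virus is there. Shedding, meanwhile, continues for months at varying levels. Send the brain for histology, because it is unlikely to grow anything. Give one flask to whichever archived oral-cloacal swab has the highest qPCR load, however old, after clarifying it and filtering at 0.45 µm. Give the other to clarified homogenate of pooled liver and kidney. The evidence is limited, so keep spare swabs for another attempt.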